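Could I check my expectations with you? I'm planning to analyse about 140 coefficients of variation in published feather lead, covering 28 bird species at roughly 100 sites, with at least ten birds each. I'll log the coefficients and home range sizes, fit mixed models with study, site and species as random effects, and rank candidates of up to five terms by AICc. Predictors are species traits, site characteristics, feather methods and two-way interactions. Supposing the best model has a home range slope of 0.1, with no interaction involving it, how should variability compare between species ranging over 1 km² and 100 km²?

With both variables logged, that slope is a power-law exponent, so the coefficient of variation scales as home range to the power 0.1, assuming you use the same log base for both. I do wonder whether a few extreme coefficients could steer the model ranking, since one heavily contaminated bird can inflate a small sample's spread. But logging pulls those values in: even a coefficient three times the typical value sits only 1.1 natural log units above it. With about 140 values, and random effects absorbing some site and species oddities, that is more likely to reshuffle closely ranked models than to change the slope much, and it doesn't alter what a slope of 0.1 predicts.

So a hundredfold increase in range gives 100^0.1, or about 1.58. With other predictors held equal, expect the 100 km² species to have a coefficient of variation **roughly 60% higher**, for example 0.79 against 0.50. With no home range interaction, that ratio applies across the lifestyles, site types and feather methods in your model.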